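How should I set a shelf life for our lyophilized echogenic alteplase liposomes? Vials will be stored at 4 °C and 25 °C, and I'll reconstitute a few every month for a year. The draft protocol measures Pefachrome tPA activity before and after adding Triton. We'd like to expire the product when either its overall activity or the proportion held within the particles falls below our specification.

Base your retention limit on the activity that withstands excess PAI-1. Shielded alteplase in this kind of liposome can already cleave Pefachrome, so a vial could lose protection while your two planned readings hardly move.

At baseline and every pull, prepare an untreated aliquot (A), one with a twofold molar excess of PAI-1 (B), one with 0.5% Triton (C), and one given Triton before PAI-1 (D). Allow five minutes per addition at room temperature, then dilute and read initial rates. Treat free alteplase likewise.

If free enzyme and D are both well inhibited, a lingering signal in B reflects shielding and is no reason to replace your inhibitor. If either isn't, fix inhibition or lysis first.

What lysis adds differs across labs, so examine it in your own fresh and aged vials. Divide C by free alteplase's C/A. When that corrected value clearly tops A, try the unvalidated formula 100 × [1 − (A − B)/corrected C] first. Otherwise, trend 100 × B/A, recording 100 × D/C as background.

Set expiry by whichever fails specification sooner, the shielded percentage or total activity from corrected C.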